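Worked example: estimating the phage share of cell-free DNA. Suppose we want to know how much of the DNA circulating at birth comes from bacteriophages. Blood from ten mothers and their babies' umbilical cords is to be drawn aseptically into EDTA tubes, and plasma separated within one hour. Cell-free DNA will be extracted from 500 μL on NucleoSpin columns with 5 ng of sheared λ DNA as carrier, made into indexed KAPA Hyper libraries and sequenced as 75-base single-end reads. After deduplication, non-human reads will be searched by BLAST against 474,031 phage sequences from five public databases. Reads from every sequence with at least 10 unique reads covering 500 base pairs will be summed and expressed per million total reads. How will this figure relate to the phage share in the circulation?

Carrier DNA improves recovery by accompanying the sample through the column, and it elutes with the sample. Library preparation then puts adapters on double-stranded fragments whatever their origin, so the carrier is sequenced too. Here the carrier is λ, which is itself a bacteriophage.

Half a millilitre of plasma holds very roughly 2 to 20 ng of cell-free DNA, nearly all human. Adding 5 ng of λ therefore makes something like a fifth to two thirds of the input phage DNA. Traces of phage from tubes and reagents could also contribute, but they would be tiny beside this deliberate addition.

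Deduplication will shrink the λ count, since a 48.5 kb genome offers only about 97,000 distinct starts for single-end reads. In a library of 20 million reads, however, that still leaves roughly 5,000 per million. λ will easily pass the threshold of 10 reads and 500 base pairs, as will database relatives that share its sequence.

The figure will therefore greatly overstate the circulating phage share, probably by orders of magnitude, and will mostly measure carrier in mothers and babies alike. We should extract without carrier, or with one containing no DNA, and take blanks through the whole procedure, because trace contamination will matter once λ is gone. For existing libraries, we would have to remove all λ-matching reads from both the phage count and the total, losing any genuine λ-like signal with them.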